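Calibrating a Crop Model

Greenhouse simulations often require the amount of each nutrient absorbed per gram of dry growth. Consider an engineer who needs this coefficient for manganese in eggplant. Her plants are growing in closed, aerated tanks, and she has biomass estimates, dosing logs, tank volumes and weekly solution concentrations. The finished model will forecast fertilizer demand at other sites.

The coefficient should come from harvested plants. Dry, weigh and analyze young leaves, mature leaves, stems, fruit and roots, sum mass times manganese concentration, and divide by total dry mass.

Using solution losses could build a peculiarity of her tanks into every forecast. Plants sometimes contain all the depleted manganese and sometimes under half, even at controlled pH, and roots cannot be presumed to store the balance. This variation remains unexplained, so no universal correction applies. Without tissue measurements, she should enter the depletion value only as an upper limit.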